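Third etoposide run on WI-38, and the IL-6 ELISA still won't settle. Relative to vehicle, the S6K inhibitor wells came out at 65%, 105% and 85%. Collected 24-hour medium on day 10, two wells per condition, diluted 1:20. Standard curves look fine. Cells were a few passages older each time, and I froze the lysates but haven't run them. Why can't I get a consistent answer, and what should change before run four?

Most likely you have a small effect buried in variable cell numbers. Your runs average 85% with a standard deviation of 20 points, which fits either modest inhibition or none. Uneven drug activity and ageing cells are the next suspects.

1. Run the frozen lysates first. Measure total protein and normalise IL-6 to it, remembering that S6K inhibition can shrink cells. If the ratios converge, you have your explanation.

2. Blot them for phospho-S6 (Ser240/244) and total S6. If suppression was weakest in the 105% run, make fresh single-use drug aliquots and redose every 48 hours, including during collection.

3. Thaw the same early passage for each run, because WI-38 drift as they age. Fix the seeding density and etoposide exposure, and include untreated cells to confirm IL-6 induction.

4. Use four wells per condition, wash before collection, collect in equal volumes and count nuclei afterwards.

5. Reassay leftover media together on one plate at 1:10, 1:20 and 1:40, since good standards don't prove that samples dilute linearly.

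Add 20 nM rapamycin to run four as a positive control. If it lowers IL-6 while your inhibitor clears phospho-S6 and does little, accept that the effect is small and try S6K1/2 knockdown. At your present scatter, establishing a 15% drop would take roughly 16 runs.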